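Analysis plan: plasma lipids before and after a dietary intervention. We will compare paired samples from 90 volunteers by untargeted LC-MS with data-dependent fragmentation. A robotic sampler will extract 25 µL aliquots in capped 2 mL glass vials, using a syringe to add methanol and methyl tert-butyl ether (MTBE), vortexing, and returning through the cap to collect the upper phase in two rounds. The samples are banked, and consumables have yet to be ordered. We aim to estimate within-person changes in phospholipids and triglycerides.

Each spectrum will reflect both the plasma and whatever the solvent touched. Repeated punctures fracture the facing of a PTFE/silicone septum, so vortexed MTBE reaches the silicone. The resulting polysiloxanes can suppress lipid ionization and take up fragmentation scans, which later blank subtraction cannot undo.

We will therefore close extraction vials with plain PTFE discs that have no elastomer backing. We expect polysiloxane peaks to be at least a hundredfold smaller. The syringe will carry a conical side-port needle (point style 5), because blunt needles can core the discs. Since PTFE does not reseal, labeled standards will be added before extraction, and waiting vials will be held near 4°C and processed promptly.

The expected reduction rests on limited evidence and may vary with supplier and puncture count. Before thawing samples, we will take blanks with both closures through every puncture and vortex step and compare the series spaced 74.019 Da apart. We will also inspect for debris and leaks, weigh pierced vials across the longest wait, and measure recovery, linearity, precision, and carryover.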